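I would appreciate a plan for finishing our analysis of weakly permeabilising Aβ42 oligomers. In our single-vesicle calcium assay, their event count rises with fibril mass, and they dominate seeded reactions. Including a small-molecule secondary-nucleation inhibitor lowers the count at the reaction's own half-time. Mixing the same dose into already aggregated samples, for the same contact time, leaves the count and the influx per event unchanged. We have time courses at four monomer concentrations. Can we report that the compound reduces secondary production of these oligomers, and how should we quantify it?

Lost activity misleads when an inhibitor neutralises oligomers that already exist, because even a primary product can then vanish. Your compound leaves preformed material fully active at the working dose and contact time, so you can read the lower count as lower production. The timing and seeding results also support a secondary origin. Go ahead with the usual analysis.

1. Fit the untreated fibril curves globally, then fit the treated curves to estimate how far the secondary nucleation rate falls.
2. Use those curves to fix free monomer m and fibril mass M over time.
3. Fit oligomer abundance O at all four concentrations with dO/dt = k₁m^p + k₂m^q·M − k₃O. The terms describe primary formation, secondary formation and loss, and p and q are reaction orders.
4. Let k₂ change with treatment, check the residuals, and report the ratio of treated to untreated k₂ with its uncertainty.

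You can state that the compound reduces secondary production of this population. Specify that you counted membrane-active oligomers, since the assay cannot see inactive ones.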